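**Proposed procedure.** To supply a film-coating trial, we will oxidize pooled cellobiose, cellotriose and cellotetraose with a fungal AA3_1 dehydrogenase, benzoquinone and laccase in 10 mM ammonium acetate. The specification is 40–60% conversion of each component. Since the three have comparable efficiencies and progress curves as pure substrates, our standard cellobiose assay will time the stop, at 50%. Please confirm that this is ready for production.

**Internal review.** One component is serving as a proxy for its neighbours, on the strength of tests in which they never met. A proxy works only if it keeps pace in the actual process, and resemblance in isolation leaves that open.

Cellobiose may be a slow indicator. There is limited evidence, from a single AA3_1 enzyme, that cellotetraose pulls ahead in a pool even when the individual kinetics match. Why it does so is unresolved. Should that happen here, cellotetraose could pass 60% while the assay declares the batch on target.

I would hold production for one qualification experiment, as neither comparable constants nor comparable separate curves guarantee equal conversion in the pool. Run the production recipe at small scale in triplicate, sampling at about 1, 3 and 7 hours and at the proposed stop. Follow all six sugars and acids by hydrophilic interaction chromatography with evaporative light scattering detection, fitting a quadratic calibration to each. Acid standards can be made by complete oxidation with an oligosaccharide oxidase plus catalase. Keep the cellobiose rule only if all three components are within specification at that stop. Failing that, oxidize them separately to 50% and blend afterwards.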